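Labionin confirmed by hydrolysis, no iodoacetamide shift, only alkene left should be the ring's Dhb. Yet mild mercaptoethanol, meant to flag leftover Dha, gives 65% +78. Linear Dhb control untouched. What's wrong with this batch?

Probably nothing. The adduct is most likely on the Dhb itself, especially if it directly follows the central labionin residue. The ring can make a Dhb there much more reactive toward thiols, possibly by distorting it toward the product's geometry. An untouched linear control therefore doesn't show that your conditions are selective for Dha.

The alternative is a mixture of labionin and its lanthionine isomer. If cyclization stops after the first addition, the cysteine is consumed but one Dha remains, giving the same mass, no iodoacetamide shift and a ready +78. Hydrolysis shows that labionin is present, but not that all the peptide contains it.

The quickest test is MS/MS on the adduct, together with a second look at the hydrolysate data for lanthionine. There are two main outcomes:

1. If the adduct maps to the Dhb and lanthionine is absent, the batch is fine. Try reducing the time or thiol concentration until a known Dha peptide still labels and yours barely does.
2. If the adduct maps to a serine-derived position and lanthionine is present, the second ring closure is incomplete. Separate the isomers on a shallow HPLC gradient, around 0.2 to 0.5% acetonitrile per minute. For the next batch, try more synthetase and compare pH and temperature with any good earlier run. Reincubating this material may not help, since the lanthionine form is probably a dead end.

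If the rings block useful fragmentation, sample the reaction at 15 minutes and at 1, 2 and 4 hours by LC-MS. Steady progress toward complete single addition points to reactive Dhb, while a plateau near 65% that survives fresh thiol points to a mixture. Check that the shift really is 78.01 Da, since 76.00 would mean a mixed disulfide. If it remains unclear, isolate the reacted and unreacted fractions and hydrolyze them separately.

Should you confirm a mixture and the isomers coelute, use brief labeling to purify them. The adduct will usually shift in retention, letting you collect the unreacted labionin form, though you would lose any that labels on its Dhb and might recover only about a third of the batch.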